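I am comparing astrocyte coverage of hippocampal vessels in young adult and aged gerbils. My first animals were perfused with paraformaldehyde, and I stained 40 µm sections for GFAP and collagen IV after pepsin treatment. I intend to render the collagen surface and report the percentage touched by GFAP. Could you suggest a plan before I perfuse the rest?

Outline the vessels with an independent label. In perfusion-fixed rats, heavily GFAP-wrapped segments often lack collagen IV staining despite pepsin, so a collagen mask tends to underestimate coverage. That evidence is qualitative, so check gerbils of both ages. Try a cold-perfused fluorescent dextran–acrylamide cast, confirming that it continues through GFAP-dense stretches and preserves GFAP relative to conventional fixation. In mice, tomato lectin can miss vessels and fluorescent gelatin can reduce GFAP-positive area. Report 100 × cast surface within a fixed distance of GFAP / total cast surface, then repeat on collagen-positive segments to estimate the bias.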